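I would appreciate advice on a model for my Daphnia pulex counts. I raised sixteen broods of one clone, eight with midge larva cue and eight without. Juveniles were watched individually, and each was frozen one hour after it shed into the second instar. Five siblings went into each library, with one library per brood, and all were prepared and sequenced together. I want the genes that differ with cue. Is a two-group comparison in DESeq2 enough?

Yes, it is. That comparison gets into trouble when broods are collected by age, particularly late in an instar. Some may then have entered premolt while others have not, and an uneven spread across treatments makes molt genes look cue-responsive. You froze every animal one hour after its own observed molt, so both groups are at the same postmolt point, even if one took longer to get there. You have no need to sort broods into sub-stages or add a phase covariate.

Go ahead with the ordinary analysis.

1. Load the raw counts with the brood as the replicate, giving eight per group, and filter out genes with almost no reads.
2. Inspect library sizes, mapping rates and a PCA of variance-stabilized counts for failed or mislabeled samples.
3. Fit `~ treatment`, with untreated broods as the reference, and run the default Wald test.
4. Call genes at a false discovery rate chosen beforehand, such as 0.05, and rank them by shrunken log2 fold change.

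Interpret cuticle and protease hits as you would any others, and describe your findings as the cue response at the start of the second instar.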